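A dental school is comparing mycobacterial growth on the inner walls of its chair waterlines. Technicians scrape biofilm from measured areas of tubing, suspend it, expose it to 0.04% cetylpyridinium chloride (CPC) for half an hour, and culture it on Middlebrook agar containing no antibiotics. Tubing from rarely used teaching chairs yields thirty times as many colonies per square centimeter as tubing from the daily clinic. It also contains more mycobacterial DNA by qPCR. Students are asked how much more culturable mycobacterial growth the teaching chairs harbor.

A colony on a CPC-treated plate is simply something that survived CPC, and the more competitors a sample starts with, the more of them survive.

**Question 1. Why might "thirty times" be wrong, even with qPCR pointing the same way?**

Idle tubing can support a dense mixed community. Mycobacteria may then account for less than one colony in ten, although they make up most colonies from lightly colonized samples. The two totals would be inflated unequally. Disuse can also increase mycobacterial DNA, so qPCR may rise without revealing anything about the colonies. A heterotrophic plate count is more telling because it measures the competition.

**Question 2. How should the comparison be made?**

Run heterotrophic counts on each suspension. Test first-draw and fully flushed line water too, including disinfectant residual. Where background is heavy, plate several volumes to obtain 1–300 colonies, and try antibiotic-containing agar in parallel after checking its recovery.

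The decisive step is to identify a random 10% or more of the colonies from every sample. Take extra when mycobacteria are uncommon, since finding none among n is compatible with a fraction of about 3/n. Use MALDI-TOF with bead-beaten extracts, a mycobacterial library and a mycobacterial positive control. Keep separate totals for mycobacteria, other organisms, unidentified isolates and picks that never regrew. Examine the unidentified ones by acid-fast staining or sequencing. Then apply each sample's own fraction:

Adjusted CFU/cm² = presumptive CFU/cm² × (mycobacterial isolates ÷ isolates analyzed).

Compare the chairs again, showing both counts and how many isolates were analyzed.

**Question 3. Would a low adjusted count show that the teaching chairs have few mycobacteria?**

It would not if qPCR remains high. Competitors can overgrow mycobacteria and CPC kills some, while DNA persists in dead cells. Present both results and mark the culture as compromised. No background threshold has been validated for biofilm, so check your own identified fractions against your heterotrophic counts.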